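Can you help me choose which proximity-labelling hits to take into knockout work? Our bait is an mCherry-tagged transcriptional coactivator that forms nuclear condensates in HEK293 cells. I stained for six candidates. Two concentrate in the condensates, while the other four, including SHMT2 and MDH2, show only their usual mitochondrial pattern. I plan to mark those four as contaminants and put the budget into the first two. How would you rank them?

A spot appears in these images only when the protein is present, antibody reaches it and its epitope is exposed. Your four negatives could reflect failure of any of those conditions. Mitochondrial staining cannot distinguish them, and staining the bait's tag would address only access.

Advance the two positives once knockdown confirms their staining, but leave the others unranked for now. For each, make a GFP fusion that keeps the epitopes and drops the mitochondrial leader. Express it with and without bait, and apply the original antibody and protocol, reading out in far-red. Confirm that fusion outside condensates stains. At GFP-positive bait condensates, including those in dim cells, compare background-subtracted condensate-to-nucleoplasm ratios for GFP and antibody.

Demote a candidate when its antibody reports the fusion's enrichment yet finds none endogenously, using a suitable separate exposure. Keep it unresolved if the antibody misses that enrichment or the fusion stays out, and consider endogenous tagging. Don't promote anything merely because its fusion enters. Such blindness is sparsely documented, so each antibody needs its own check.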